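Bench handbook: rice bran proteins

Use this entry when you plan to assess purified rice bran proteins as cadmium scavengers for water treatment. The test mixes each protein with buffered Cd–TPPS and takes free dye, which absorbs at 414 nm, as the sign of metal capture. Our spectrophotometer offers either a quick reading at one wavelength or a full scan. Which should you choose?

Protein samples can shift this reagent's peak, potentially masking freed dye. Evidence is sparse and experience comes from oyster material, so treat it as a risk for rice.

1. Scan 400–450 nm, because one wavelength cannot locate a peak.
2. Try 0.1% SDS, which can limit shifting better than lower doses.
3. Scan cadmium-free dye with and without protein, each with and without SDS, to check that detergent corrects any distortion.
4. Verify that SDS leaves Cd–TPPS at 432 nm and a known binder positive, since negatives otherwise mean little.
5. SDS may unfold proteins, so resolve failed checks and key results by calorimetry without dye or detergent.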